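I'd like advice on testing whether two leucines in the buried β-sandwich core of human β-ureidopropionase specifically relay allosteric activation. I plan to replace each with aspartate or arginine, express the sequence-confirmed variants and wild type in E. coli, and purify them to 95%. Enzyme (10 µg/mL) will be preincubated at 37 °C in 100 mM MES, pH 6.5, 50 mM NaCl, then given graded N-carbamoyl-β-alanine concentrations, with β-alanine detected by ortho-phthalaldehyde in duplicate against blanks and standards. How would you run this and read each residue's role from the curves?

My first concern is what these substitutions do to the protein before any substrate arrives. A buried leucine contributes tight hydrophobic packing. Aspartate leaves a cavity and buries a charge, while arginine forces in a longer, charged side chain. Either could cost roughly 3 to 7 kcal/mol, comparable to the whole stability margin of many folds. I would therefore expect misfolding or substantial distortion whether or not the leucine relays anything. Sequence confirmation and 95% purity say nothing about folding, and dilute preincubation at 37 °C could inactivate a marginally stable variant.

I also have to consider that activation in this enzyme is coupled to assembly, with substrate and mildly acidic pH favouring larger, active oligomers. A damaged subunit that assembles poorly could show a lower maximum rate, shifted half-saturation or altered Hill coefficient, just as a broken relay would. Wild type may also be largely activated at pH 6.5, leaving little cooperativity to lose.

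So I expect poor soluble yields and low or flat curves, from which neither residue's role can be read. I would instead make gentler substitutions, such as methionine, isoleucine or alanine, with matching changes at a similarly buried leucine outside the proposed pathway. Before kinetics, I would compare soluble yield, circular dichroism and melting temperature with wild type, then measure oligomer size with and without substrate, as near assay conditions as possible. I would collect initial rates within the linear range of the ortho-phthalaldehyde assay at pH 6.5 and around 7.4, and fit the Hill equation. I would propose a relay role only for a variant that stays folded at 37 °C and retains substantial turnover once activated, yet has an altered activation response. Inactive aspartate or arginine variants would show only that those positions cannot tolerate a charged replacement.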